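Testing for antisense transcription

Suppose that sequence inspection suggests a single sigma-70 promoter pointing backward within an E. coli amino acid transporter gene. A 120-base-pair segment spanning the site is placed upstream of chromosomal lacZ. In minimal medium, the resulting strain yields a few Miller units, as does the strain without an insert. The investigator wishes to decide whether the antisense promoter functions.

These readings leave the matter open. An insert can depress reporter background by a few units, enough to conceal a weak promoter's whole contribution, and replication cannot expose the shift. Because its size and direction are unpredictable, background must be measured with the segment in place.

Rebuild the fusion with just one change, replacing the conserved −11 adenine of the −10 element with thymine. Assay both versions together and subtract the mutant mean from the intact mean. A consistently positive difference indicates activity, even if the intact fusion never exceeds the insert-free strain.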